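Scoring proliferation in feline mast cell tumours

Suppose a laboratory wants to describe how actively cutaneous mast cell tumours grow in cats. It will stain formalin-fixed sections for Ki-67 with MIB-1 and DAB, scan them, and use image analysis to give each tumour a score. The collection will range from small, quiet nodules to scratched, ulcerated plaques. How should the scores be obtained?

Most people would first count every brown nucleus and divide by total nuclei or by area. In the canine form of this tumour, however, some reactive stromal cells label and granulocytes can stain weakly. Both can inflate the count, whichever denominator is used, so it is sensible to check the feline sections for them.

Outline each tumour, omitting ulceration, adnexa, larger vessels and lymphoid follicles. On a few inflamed slides, identify by morphology about 100 nuclei that the software called positive, noting how dark each is.

If nearly all are tumour cells, keep counting all positives. If many are other cells but few of those are dark, try reporting strong nuclei per mm² beside the usual scores. A starting definition of strong is mean DAB below 70 in the nuclear centre, on a 0–255 scale where 0 is darkest. If other cells are often dark, or identities are unclear, try KIT and Ki-67 double labelling.

Unless counting is confined to mast cells, flag as unreliable any tumour with abundant reactive stroma or inflammatory cells exceeding 10% of tumour cells.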